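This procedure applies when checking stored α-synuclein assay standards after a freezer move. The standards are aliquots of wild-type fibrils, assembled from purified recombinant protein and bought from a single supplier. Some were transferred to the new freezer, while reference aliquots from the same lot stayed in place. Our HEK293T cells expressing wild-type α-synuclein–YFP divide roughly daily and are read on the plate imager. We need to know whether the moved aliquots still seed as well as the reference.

The usual first choice is the matching wild-type reporter, and you should use it. Matching can fail with seeds extracted from brain, where slow strains may be outpaced by cell division and a faster reporter, such as E46K,A53T for E46K mouse seeds, is needed. These standards have never been through an animal, and recombinant wild-type fibrils readily seed the wild-type line.

1. Thaw and sonicate moved and reference aliquots identically, because fragment size affects seeding.

2. Apply the same dilution series of each to replicate wells on one plate. A single saturating dose could conceal lost activity.

3. Include wells with delivery reagent and buffer alone to establish this line's background.

4. Image after about four days and divide total aggregate fluorescence by cell count, which corrects for differences in density.

5. Compare the rising portions of the curves. Accept the moved stock if it agrees with the reference within normal aliquot-to-aliquot variation. If it is reproducibly weaker, replace it, since the reference shows that the cells can respond.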